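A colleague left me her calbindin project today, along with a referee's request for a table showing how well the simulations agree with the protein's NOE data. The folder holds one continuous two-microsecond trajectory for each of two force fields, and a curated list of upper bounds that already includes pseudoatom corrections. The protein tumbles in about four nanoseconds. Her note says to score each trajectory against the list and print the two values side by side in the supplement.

There is exactly one trajectory per force field, and that settles how I should average. Had she left several replicates, I would have needed to combine them before looking for violations. NOEs come from a whole population of molecules, so a contact missing from one replicate may be supplied by another, and judging each alone makes the fit look worse than it is. Here, each trajectory is the entire ensemble available for its force field. With nothing to combine, her instruction is right as written.

First, I will remove the same initial stretch from both trajectories and confirm that the restraint atom names map correctly onto each topology.

Next, I will compute one effective distance per restraint over all retained frames, R = [mean(d^−6)]^(−1/6), with d the instantaneous distance. Two microseconds is hundreds of tumbling times, which calls for the sixth power. I would use the third for a window no longer than about one tumbling time.

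Each violation is then R minus its upper bound, or zero if that is negative. I will use the bounds as supplied, since correcting for pseudoatoms again would loosen them and hide real disagreement. The table entry is the sum of the violations divided by the total number of restraints, satisfied ones included.

After that, I will sort the violations and read the top of the list. If they pile up on one residue, I will check its assignment, make any justified change for both trajectories and show both versions. Otherwise, the numbers go in unchanged.

Last comes the caption, which will give the window, exponent and restraint count, and state that each value describes a single calbindin trajectory. The referee asked how well these particular simulations match experiment, and the two values answer that without a significance test or a general ranking. I can make the table this afternoon.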